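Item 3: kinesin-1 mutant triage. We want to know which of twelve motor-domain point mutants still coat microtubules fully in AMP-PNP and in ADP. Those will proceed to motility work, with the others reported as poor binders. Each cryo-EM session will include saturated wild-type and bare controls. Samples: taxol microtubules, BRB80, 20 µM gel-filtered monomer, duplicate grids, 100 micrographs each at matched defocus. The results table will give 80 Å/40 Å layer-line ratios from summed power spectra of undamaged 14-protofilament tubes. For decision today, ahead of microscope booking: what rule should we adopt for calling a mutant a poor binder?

One motor per tubulin dimer strengthens the 80 Å layer line, so a ratio matching saturated wild type is good evidence of full coating. Does a low ratio establish the reverse?

Gel filtration removes aggregates, and monomers avoid the complications of a second head. Taxol and BRB80 influence the lattice and affinity, but are shared with the controls. Selecting undamaged 14-protofilament tubes and matching defocus removes the main geometric and optical differences.

The nucleotides do more than set affinity, however. They also determine how firmly the head docks. In ADP especially, a mutant could remain attached while rocking or sitting out of register. The layer line measures periodic density, so substantial disorder would weaken it without any loss of bound protein. Small wobbles would matter little at 80 Å, but larger movements cannot be excluded for motor-domain mutants, and wild-type controls cannot calibrate them.

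Blotting adds another risk by exposing a thin film to a large air-water interface, which could deplete a marginally stable mutant that binds well in solution. Duplicate grids and more micrographs would reproduce either effect. A low ratio therefore needs a measure of bound mass before it earns the label, and pelleting supplies that without more microscope time.

Adopt the rule that a mutant advances directly if both grids fall within or above the saturated wild-type range in each nucleotide. For any that fall short, run replicate co-sedimentation in the affected nucleotide at the same motor, tubulin and buffer concentrations, alongside wild type, subtracting motor that pellets without microtubules.

Call a mutant a poor binder, naming the nucleotide, only if its motor-to-tubulin ratio in the pellet is also below wild type by more than replicate scatter. If it pellets normally, record it as bound without regular decoration on grids and send it on to motility. The microscope can be booked on that basis today.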